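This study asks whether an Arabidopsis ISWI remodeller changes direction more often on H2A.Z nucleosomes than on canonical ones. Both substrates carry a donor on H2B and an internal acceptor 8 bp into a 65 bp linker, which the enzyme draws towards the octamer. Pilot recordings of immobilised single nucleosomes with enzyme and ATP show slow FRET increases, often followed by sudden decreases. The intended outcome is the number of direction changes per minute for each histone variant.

Decreases will be called resets until their origin is established. Counting them directly as reversals could mislead, because an acceptor entering the core may impede sliding and cause slippage. Binding without ATP can also produce roughly half the rise, with resets just as common. Either effect might differ between variants.

**Step 1. Test the substrate.** This result governs the remaining analysis. For each variant, we will remodel the exact imaging construct, an unlabelled version and an exit-labelled version with identical linkers and conditions. We will compare native-gel product positions and fraction shifted, defined as product intensity over total nucleosome intensity.

**Step 2. Measure the contribution of binding.** Each substrate will be imaged alone, with enzyme, with enzyme and a non-hydrolysable analogue, and with enzyme and ATP. Peak heights and reset frequencies will be compared within one octamer labelling class after removing blinking and bleaching. Only the excess over controls will be assigned to hydrolysis.

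**Step 3. Classify the falls.** Abrupt returns to baseline after gradual rises, particularly repeated ones, will be taken to favour slipping back over onward travel.

**Step 4. Apply the decision rule.** If the label reduces sliding, we will report inward DNA movement with possibly abortive attempts, without claims about bidirectionality or processivity. Productive steps will then be measured with an exit-side dye, retaining the long entry linker. If sliding is normal and resets need ATP, we will consider both reversal and passage beyond the donor.

**Step 5. Vary the label.** We will change the dye or attachment and ask whether gel sliding and resets change together. Moving it outward would not suffice, since obstruction and continued translocation both predict a similar, later peak.

**Limitations.** Support for obstruction rests on one enzyme and one label site, other laboratories' findings are mixed, and a steric cause is unproven. We will therefore judge it from our own controls.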